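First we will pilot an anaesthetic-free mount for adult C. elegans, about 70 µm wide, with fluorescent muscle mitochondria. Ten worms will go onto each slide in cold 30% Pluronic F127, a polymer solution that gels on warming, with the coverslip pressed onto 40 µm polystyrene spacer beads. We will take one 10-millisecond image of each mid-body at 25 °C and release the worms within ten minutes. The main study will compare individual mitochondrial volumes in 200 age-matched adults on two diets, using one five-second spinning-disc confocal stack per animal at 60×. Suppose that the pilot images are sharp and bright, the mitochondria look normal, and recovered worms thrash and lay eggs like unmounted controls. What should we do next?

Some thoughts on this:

Pressing a 70 µm worm into a 40 µm gap flattens it considerably, so injury is our first concern. Normal mitochondria, thrashing and egg laying would argue against serious damage from either the squeeze or the cold. A diet that makes fatter worms would mean more compression, but mitochondria are mostly water, and brief deformation should change their shape much more than their volume.

Oxygen shortage could also fragment mitochondria. However, ten worms mounted for under ten minutes make a modest demand, and the pilot would have shown normal morphology under those conditions. Ten five-second stacks add less than a minute of acquisition, so we can keep much the same schedule.

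Those five seconds do matter in another way, because each stack lasts 500 times longer than a pilot exposure. Tissue moving at 1 µm per second travels only 0.01 µm in 10 milliseconds, far below the roughly 0.25 µm resolution, and looks perfectly sharp. During a stack it travels 5 µm, several times a mitochondrion's width. Every slice could be crisp while the reconstruction stretches, splits or merges the objects we want to measure. The gel and coverslip should restrain crawling, but unanaesthetised worms can still twitch and roll, and our mitochondria sit inside the contracting muscles. Aligning slices afterwards would not reliably undo local deformation or movement in depth. If diet changes activity, 200 animals could give us a convincing but false volume difference.

Our next step should be a short extension of the pilot, taking back-to-back five-second stacks at the intended 60× settings in about ten worms per diet, spread across the ten-minute window. We cannot yet say whether the mount will fail, but we can be sure that snapshots do not establish stillness. We should start the main study only once most worms on both diets hold position to about the resolution limit, with repeat volumes agreeing much more closely than the dietary difference we hope to detect.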